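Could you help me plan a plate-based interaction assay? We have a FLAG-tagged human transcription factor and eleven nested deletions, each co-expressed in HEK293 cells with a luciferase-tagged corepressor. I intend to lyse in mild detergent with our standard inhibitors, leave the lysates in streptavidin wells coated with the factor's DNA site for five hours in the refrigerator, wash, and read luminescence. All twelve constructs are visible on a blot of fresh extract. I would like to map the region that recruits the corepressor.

Your most important change is to protect the deletions during those five hours. A well of lysate carries the same risk as a tube of beads: some truncated proteins are degraded despite refrigeration, and standard cocktails inhibit the proteasome poorly. The luminometer will show a dim well whether the factor failed to recruit or was destroyed, and your fresh-extract blot cannot distinguish the two.

1. Make one master lysis buffer containing your usual protease and phosphatase inhibitors plus fresh MG-132 at 20 µg/mL. Use a 10 mg/mL DMSO stock at 1:500. Give every sample and control this buffer, and keep that concentration in all diluents and binding buffers.
2. Before the full run, compare it with a DMSO-only buffer. Harvest matched wells at the start and finish, pooling the liquid with material stripped from the well in SDS. Blot for FLAG and the corepressor.
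3. Calculate survival as finishing signal over starting signal. Proceed when it is near one for all constructs and the corepressor. Otherwise, reduce the time or modify the inhibitors. Mark any deletion that still disappears as uninterpretable.
4. Confirm recruitment by the full-length factor on your DNA. If it binds both single and paired sites, try both, because their configuration can change partner recovery.
5. Read input luminescence for every lysate, since individual deletions may raise or lower corepressor levels. Score each well as bound light divided by input light, minus that ratio for corepressor expressed alone. With large input differences, distribute a separate corepressor lysate equally instead.
6. Measure captured FLAG in parallel wells, and compare scores at similar capture.

This dose has only anecdotal support, from an N-terminal Oct4 deletion, so let step 2 show whether your panel benefits. It also cannot replace protein that was degraded before you lysed the cells.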